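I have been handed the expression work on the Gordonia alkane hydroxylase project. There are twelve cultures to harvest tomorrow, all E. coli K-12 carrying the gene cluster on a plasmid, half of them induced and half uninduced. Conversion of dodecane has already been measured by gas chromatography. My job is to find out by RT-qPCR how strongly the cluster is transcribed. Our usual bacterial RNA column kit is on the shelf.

Will the kit's brief, dilute lysozyme step be enough? If I were harvesting Gordonia itself, I would not trust it. For that waxy envelope I would use 40 mg/mL lysozyme, with no detergent, for an hour at 37 °C ahead of the column. But only the genes come from Gordonia here. The wall I have to open belongs to E. coli, which makes no mycolic acids and is just what the standard protocol was designed for. I will follow the kit as written, including the usual DNase treatment.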